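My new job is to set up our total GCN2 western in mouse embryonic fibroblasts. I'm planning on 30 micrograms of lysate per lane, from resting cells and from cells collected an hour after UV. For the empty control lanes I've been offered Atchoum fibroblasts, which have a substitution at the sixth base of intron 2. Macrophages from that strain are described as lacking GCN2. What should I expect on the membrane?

I should expect a GCN2 band in both Atchoum lanes. These fibroblasts retain the protein whether or not they are stimulated, and the macrophage blank only tells me what one assay detected in other cells. Plenty of splice mutants are effectively null, but I can't assume that without blotting the cells I'll use.

I need fibroblasts with the exon 12 deletion, Eif2ak4^(tm1.2Dron), which are blank under both conditions. I'll probe resting and irradiated samples of both mutants for total GCN2 next to a wild-type dilution series, and make the deletion our standing negative control.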